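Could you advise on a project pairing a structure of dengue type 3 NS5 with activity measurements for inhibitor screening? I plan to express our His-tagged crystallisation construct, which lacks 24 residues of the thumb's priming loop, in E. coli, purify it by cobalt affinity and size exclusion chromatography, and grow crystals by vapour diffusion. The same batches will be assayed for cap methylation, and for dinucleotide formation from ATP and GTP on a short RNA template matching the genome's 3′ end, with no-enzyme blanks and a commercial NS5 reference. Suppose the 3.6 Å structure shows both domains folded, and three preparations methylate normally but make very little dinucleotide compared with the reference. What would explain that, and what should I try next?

Your controls leave one step unexamined. Methylation reports on the other domain, the reference validates the reagents, and a 3.6 Å structure shows the overall fold. None shows that your construct can start an RNA chain.

Making a dinucleotide from ATP and GTP is de novo initiation, in which the priming loop supports the first nucleotides against the template's 3′ end. Removing 24 residues takes away most of that platform. A wholly inactive polymerase is much less likely, because the catalytic aspartates lie in the palm, and the loop normally moves aside during elongation. Three similar preparations also argue against a bad batch.

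The likeliest explanation is therefore a selective initiation defect caused by the deletion, which further purification won't fix. Test extension of a pre-annealed RNA primer and template alongside the reference, where I would expect your construct to be active. Also make loop-intact NS5 by the same procedure, which should restore dinucleotide formation. Use that protein to screen initiation inhibitors and to study compounds binding near the loop, since your construct could miss them. Keep the deletion for methylation assays, structural work on other sites and, once confirmed, elongation screening.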